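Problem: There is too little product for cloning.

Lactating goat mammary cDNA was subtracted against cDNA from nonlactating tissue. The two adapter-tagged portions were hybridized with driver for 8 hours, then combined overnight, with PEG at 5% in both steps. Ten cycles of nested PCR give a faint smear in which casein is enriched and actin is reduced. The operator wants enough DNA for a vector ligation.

Optimize the PCR as usual. Sample the nested reaction at 10, 12 and 14 cycles, choose the fewest that give a clear smear, and pool replicate reactions for cloning. Include a no-template control.

Extra cycles can be futile when a first hybridization longer than roughly 18 hours is followed by a second at unchanged PEG, because too few strands pair into amplifiable hybrids. That calls for repeating with 15% PEG in the second step. Here the first step lasted only 8 hours, and an enriched library has formed. Leave the hybridization conditions as they are.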